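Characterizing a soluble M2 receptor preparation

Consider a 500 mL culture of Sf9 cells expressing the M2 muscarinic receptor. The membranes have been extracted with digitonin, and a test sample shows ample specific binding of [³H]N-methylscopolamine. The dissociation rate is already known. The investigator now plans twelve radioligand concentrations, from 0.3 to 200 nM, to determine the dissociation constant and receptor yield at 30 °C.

These tubes should be incubated for approximately 15 hours. Binding is greatest after about 20 minutes, but that maximum is transient. It gives way to a substantially lower plateau, constant between 9 and 21 hours, at which Kd is near 10 nM.

Two customary assumptions lead to premature sampling. One is that five dissociation half-lives ensure equilibrium. Here the sites appear to undergo a slower redistribution toward weak binding, which can coexist with single-exponential dissociation. The other is that falling counts mean denaturation. Continuing inactivation would keep reducing the signal, whereas this decline stops. Shortening the assay to protect the receptor therefore inflates its apparent affinity, its yield, or both.

To verify the timing, follow specific binding at 1, 10, and 100 nM throughout the first hour and at 3, 6, 9, 15, and 21 hours. All three series should be level at the chosen time and match a separately prepared saturation curve. Where loss of a labile fraction remains possible, test for recovery by adding saturating radioligand late.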